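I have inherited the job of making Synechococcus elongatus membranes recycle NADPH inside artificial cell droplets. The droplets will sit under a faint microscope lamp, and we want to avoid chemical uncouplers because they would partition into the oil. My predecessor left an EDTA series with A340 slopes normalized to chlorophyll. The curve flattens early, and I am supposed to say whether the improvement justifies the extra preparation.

I can't judge that from this curve. Synechococcus gathers light with phycobilisomes, which EDTA should dislodge alongside F1. Under our lamp, poorer absorption could cancel better uncoupling, and chlorophyll normalization would miss it because those antennae contain none.

I'll strip thoroughly at 10 mM EDTA, wash into magnesium buffer, and titrate purified phycobilisomes onto both treated and untreated membranes until rates level off. That could turn a gain of about a third into a doubling. Those expectations come from Synechocystis, so I'll check ours in cuvettes against reconstituted, unstripped membranes with ADP and FCCP.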